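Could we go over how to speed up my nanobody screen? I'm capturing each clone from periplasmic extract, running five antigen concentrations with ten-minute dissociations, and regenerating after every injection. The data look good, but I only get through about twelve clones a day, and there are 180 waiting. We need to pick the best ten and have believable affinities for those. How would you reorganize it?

I'd rank all 180 by off-rate at one antigen concentration, then run full kinetics on only the best twenty. Off-rate is independent of concentration and usually separates clones well.

Keep your capture and regeneration conditions. Inject about 100 nM antigen for two minutes at 30 µL/min, followed by three to five minutes of dissociation. At roughly twelve minutes per cycle, that's 36 hours unattended, or under a day if you can capture three clones on separate flow cells. Include blanks and a known clone every twenty cycles or so to track drift.

Rank on both off-rate and binding per captured RU, so poor expressers aren't overlooked. Sequence before shortlisting to avoid filling your ten places with siblings, and advance anything too slow to rank in that short window.

For the shortlist, use single-cycle kinetics with five rising threefold concentrations, one final dissociation and a matching blank cycle. Aim for an Rmax of 20 to 50 RU and allow 15 to 30 minutes of dissociation, or enough to see at least 5% decay. Then purify the best ten and measure them in duplicate. Expect about a week of instrument time overall.

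If your antigen is dimeric or an Fc fusion, avidity will flatter the results, so get the final affinities by flowing purified nanobody over immobilized antigen.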